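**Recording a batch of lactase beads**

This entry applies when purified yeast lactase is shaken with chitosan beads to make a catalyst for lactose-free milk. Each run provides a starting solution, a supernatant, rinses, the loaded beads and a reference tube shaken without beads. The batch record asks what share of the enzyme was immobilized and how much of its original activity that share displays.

A record based only on activity can show about twice the true yield and half the true effectiveness. Shaking with beads can inactivate lactase that stays dissolved, and this loss gets entered as binding. A stable reference tube offers no assurance, because it contains no beads.

1. **Confirm that the enzyme is nearly pure.** In crude preparations, selective binding can make activity yield legitimately exceed protein yield, and these formulas do not apply.
2. **Measure total protein and activity before loading.** Record them as P₀ in mg and A₀ in U. Protein is required because both final figures depend on it.
3. **Repeat on the supernatant plus rinses to obtain P₁ and A₁.** Rinsed-off enzyme counts as unbound. Blank the protein assay with buffer shaken with beads, since shed material may interfere.
4. **Look for precipitate.** Any protein that falls out of solution would be scored as bound.
5. **Assay the rinsed beads for their total activity, A_obs.** Keep the conditions identical so that the units are comparable.
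6. **Compare a₀ = A₀/P₀ with a₁ = A₁/P₁.** Binding leaves this ratio unchanged, so a decrease beyond replicate error indicates inactivation in solution. Always check, because the twofold estimate comes from limited evidence on other materials.
7. **Enter yield as (P₀ − P₁)/P₀.** Inactive dissolved lactase still registers as protein and is correctly counted as unbound.
8. **Enter effectiveness as A_obs/[(P₀ − P₁) × a₀].** The denominator is what the bound protein would deliver if fully active.
9. **Mark (A₀ − A₁)/A₀ as apparent.** If protein readings are missing, it is only an upper bound on yield, and A_obs/(A₀ − A₁) is a lower bound on effectiveness.
10. **Try gentler shaking if specific activity decreased.** Compare activity per gram of beads before switching, since the faster setting may still make more active beads.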